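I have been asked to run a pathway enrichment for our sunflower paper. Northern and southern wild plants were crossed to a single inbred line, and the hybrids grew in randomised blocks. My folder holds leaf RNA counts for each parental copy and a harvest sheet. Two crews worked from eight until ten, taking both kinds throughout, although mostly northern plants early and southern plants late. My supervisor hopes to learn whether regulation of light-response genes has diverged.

The northern plants were cut earlier on average, and that could shape my whole gene list. Dividing by the inbred allele removes only influences that scale both copies equally. If one copy responds more strongly to the rising sun, its share changes during harvest. Such genes can outnumber those that differ by origin, and they might well cluster in the very pathway we hope to find.

First I will plot origin against order for each crew. The sheet suggests enough overlap to separate them. If so, I will fit each gene with precision weights:

log2(wild count/inbred count) = origin + block + crew + a cubic in order within each crew.

I will report how many genes respond to order and how many to origin, and compare origin effects before and after adjustment. For linear drift, the unadjusted bias is the slope times the gap between mean harvest times.

Only the adjusted list goes into the enrichment. If the overlap proves illusory, I will report the comparison as confounded and request an alternating harvest before naming any pathway.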